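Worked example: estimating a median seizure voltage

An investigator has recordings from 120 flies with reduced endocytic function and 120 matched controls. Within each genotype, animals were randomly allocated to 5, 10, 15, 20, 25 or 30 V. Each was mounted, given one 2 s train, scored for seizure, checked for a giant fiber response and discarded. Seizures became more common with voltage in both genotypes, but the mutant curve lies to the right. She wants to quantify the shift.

Ordinary dose-response analysis is appropriate. Trouble arises when the same fly climbs through several voltages, because unsuccessful trains can apparently suppress later seizures to a degree that depends on genotype. Here every animal received just one train, so no earlier train could have protected it.

Fit a logistic regression of seizure outcome on voltage and genotype, allowing different slopes if needed. Report the voltage at which half of each genotype seizes, with confidence intervals, provided it falls within the tested range. A clear rightward shift can be read as lower susceptibility.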